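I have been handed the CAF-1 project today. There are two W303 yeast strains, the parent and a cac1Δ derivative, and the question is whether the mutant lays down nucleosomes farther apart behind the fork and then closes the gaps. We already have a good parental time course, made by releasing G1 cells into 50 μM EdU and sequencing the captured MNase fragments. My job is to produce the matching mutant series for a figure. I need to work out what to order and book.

Copying the parental protocol would only look fair. In cac1Δ, that much EdU can switch on the checkpoint and seriously obstruct S phase, although the unlabelled mutant replicates at about the normal time. I would be mixing assembly defects with label stress, and waiting longer would not separate them. Isotopes leave DNA chemistry alone, so I will use those. That means redoing the parent too.

1. I will grow both at 30°C with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until their DNA is uniformly heavy. The deuterium helps such short fragments separate.
2. I will arrest with alpha factor for 90 minutes in heavy medium, filter, wash, and hold for 60 minutes in light rich medium with alpha factor.
3. After washing, I will release into light medium at 23°C with no EdU. I will fix roughly every five minutes from 33 to 60, then at 80, adjusting to our strains.
4. I will digest with MNase, purify the DNA, and load it into CsCl at 1.4 g per gram of Tris-EDTA. The vertical rotor needs booking for 50 hours at 65,000 rpm, 18 at 50,000 and 3.5 at 28,000.
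5. From about 20 fractions, I will dialyse and sequence each digest's heavy-light (replicated) and heavy-heavy (unreplicated) DNA.

Early heavy-light reads must peak at origins and spread alike in both strains. For DNA age, I will divide the one-sided distance holding half the reads around isolated origins by 1.6 kb/min. Then I can compare promoter-aligned peaks between fractions. I expect a temporary widening of around 5 bp, which needs confirming from dinucleosome lengths.

Enrichment will be only about 6-fold, with nothing younger than about five minutes, so our existing series remains useful for the earliest parental kinetics. Since the EdU problem is only qualitatively documented, I will also check S-phase progression and checkpoint activation in small cultures with and without it.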